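When two processes feed one number, crediting it all to one of them exaggerates that one. In a gel shift assay, extra free DNA after adding a ligand is read as release from a binding protein. But the ligand may merely stop protein and DNA precipitating together. The free band looks the same either way.

Or take a sulfur compound being coupled to a thin film on gold. More reagent gives more surface sulfur, which sounds like more coupling. Yet at high doses much of that sulfur sits on the metal, so the best score goes to a damaged film.

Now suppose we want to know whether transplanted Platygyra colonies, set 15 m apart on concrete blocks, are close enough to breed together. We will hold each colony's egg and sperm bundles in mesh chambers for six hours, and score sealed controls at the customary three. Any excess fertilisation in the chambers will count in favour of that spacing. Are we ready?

Ask what else feeds that excess. An embryo, like free DNA, can arise by two routes, and one fathered by its own mother is our sulfur on the metal: real, but no evidence of success. We could approve a spacing at which nothing crosses.

In these corals, selfing can supply all of a few percent fertilisation despite blank controls. It can also be negligible at three hours and substantial by six, probably because the barrier weakens with age. So score chambers and controls at both times. Then, since only offspring genotypes identify the sperm, rear larvae for 36 hours and assign paternity with the mother among the candidates. Judge the spacing on outcrossed fertilisation alone.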